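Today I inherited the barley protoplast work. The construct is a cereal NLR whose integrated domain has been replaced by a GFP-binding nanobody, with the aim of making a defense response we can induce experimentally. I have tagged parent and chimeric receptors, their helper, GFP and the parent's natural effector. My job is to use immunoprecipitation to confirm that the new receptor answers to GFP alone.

What would an effector band tell me? Everything outside the nanobody is still the parent, so it might hold the effector without ever signaling. I don't know whether this receptor does that. I'll therefore include a version with the domain simply deleted in my first transfection, testing all three receptors with both ligands. I'll base the answer on helper-dependent protoplast death relative to no-ligand wells, and check effector binding to purified nanobody separately. If only GFP binds the nanobody and activates the chimera, an effector band shared with the deletion won't count against the design.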